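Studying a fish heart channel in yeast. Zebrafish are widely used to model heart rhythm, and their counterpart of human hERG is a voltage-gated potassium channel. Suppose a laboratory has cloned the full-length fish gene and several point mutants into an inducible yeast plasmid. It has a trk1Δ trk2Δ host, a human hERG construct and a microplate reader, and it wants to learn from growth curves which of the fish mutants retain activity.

A channel poorly suited to uptake lowers the host's potassium requirement only slightly, so its effect shows just below the concentration at which the host grows unaided. Full-length human hERG rescues at about 5–10 mM KCl. At the 1 mM or less used for efficient transporters, working and dead channels alike give flat curves. The likely, though untested, reason is that a channel opened by depolarisation stays mostly closed at the yeast membrane potential of around −200 mV.

The hERG range rests on limited evidence, and laboratories report mixed outcomes. For the fish channel it is only a starting guess, to be checked as follows.

1. Prepare inducing medium, buffered to pH 6.0 without potassium, and add KCl to 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. Use the actual assay base, since ammonium, pH and contaminating potassium can move the threshold.
2. Pregrow cells carrying the unmutated channel or empty vector in 100 mM KCl. Wash thoroughly to limit carryover, and inoculate at OD 0.05.
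3. Record growth for four to five days at room temperature. Verify rescue before moving to 30°C.
4. Take each growth rate as the slope of ln(blank-corrected OD) against time, and subtract the empty-vector rate from the channel's at each concentration.
5. Choose the concentration with the largest reproducible difference at which empty vector remains nearly flat. This choice matters more than any other.
6. Score the mutants there against both controls. Include a known inactive allele, because rescue by the unmutated channel does not prove that the assay distinguishes variants.
7. Confirm that all strains grow similarly at 100 mM. Poor growth there suggests toxicity or an unhealthy culture.

If both controls grow at 100 mM but stay flat under selection, raise the potassium before declaring the channel inactive. If both grow under selection, lower it. Yeast with intact transporters cannot guide this choice, as it grows on trace potassium.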